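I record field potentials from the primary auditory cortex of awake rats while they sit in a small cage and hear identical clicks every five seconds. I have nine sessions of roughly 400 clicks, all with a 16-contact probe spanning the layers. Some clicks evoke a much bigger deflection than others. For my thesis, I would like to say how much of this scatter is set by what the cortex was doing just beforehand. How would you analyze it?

Predict each response from the voltage at onset and a spectral measure of synchronization, and let each session's data choose that measure's frequency band. The band deserves most of your effort. People usually divide 1–5 Hz power by 1–50 Hz power, a definition developed under anesthesia. Quiet and active waking differ up to about 20 Hz, however, and in awake mouse barrel cortex the narrow band can forfeit around a third of the predictable variance. Whether rat auditory cortex loses as much is uncertain, so the plan includes a check.

1. Lock away 30% of the clicks in each session.
2. Pick the contact nearest layer 4. Subtract the onset voltage from the first 25 ms of each response, checking that this window covers your early deflection. Fit two principal components to the training responses.
3. Measure level as the average over the 10 ms before the click minus the average from 1000 to 200 ms before it. Avoid zero-phase filtering across the click, which smears the response into its own predictor.
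4. Take the spectrum of the two seconds before each click and form R = power(a–b Hz)/power(1–50 Hz). Try a = 1, 2, 3 and 4 Hz, and run b from 5 to at least 40 Hz. Good bands in barrel cortex tend to lie around 1–27 Hz, so do not stop at 10.
5. For every band, train a support vector machine on level and R to classify each component weight into quintiles. Predict the chosen quintile's mean.
6. Keep the band that wins five-fold cross-validation among the training clicks.
7. Evaluate it and 1–5 Hz on the locked clicks using 1 − (summed squared error/summed squared deviation from the mean response). Trust an improvement larger than two resampling standard errors, provided shuffled trials predict nothing.

Leave the other contacts until this is finished, and give the band beside every score in your thesis.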